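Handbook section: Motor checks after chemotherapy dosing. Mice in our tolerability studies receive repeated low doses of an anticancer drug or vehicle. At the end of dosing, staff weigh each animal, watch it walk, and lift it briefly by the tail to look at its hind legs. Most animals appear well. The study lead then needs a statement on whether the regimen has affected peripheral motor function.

1. Film one uninterrupted six-minute tail suspension before entering "no deficit". A mouse with slight nerve damage may splay normally for the first couple of minutes and only then draw its legs inward, so a quick lift can miss it. Several short lifts are not a proven substitute.
2. Work under approval covering that duration, and take down any distressed animal, because the procedure is stressful. Use a fixed support with the belly facing the lens so that both legs show.
3. Measure the angle between the hindlimbs on coded videos at 1–2 and 4–5 minutes, using preset landmarks and frames. Clasping grades can overlook partial narrowing.
4. Compare drug and vehicle animals chiefly on each mouse's later average, since that is where mild impairment should show.
5. Graph each minute, because this timing is borrowed from one demyelinating model and may differ after drug injury. If many controls close, inspect the apparatus and consider the strain.
6. Report the duration alongside rotarod and nerve conduction findings, since posture alone neither proves nor excludes neuropathy.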